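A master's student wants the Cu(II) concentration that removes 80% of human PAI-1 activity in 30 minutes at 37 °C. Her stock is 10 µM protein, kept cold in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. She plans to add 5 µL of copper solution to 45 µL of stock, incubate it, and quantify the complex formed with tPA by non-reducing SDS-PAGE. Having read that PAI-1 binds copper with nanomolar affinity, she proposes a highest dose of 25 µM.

Her mixture will still contain 225 mM ammonium sulfate, close to the storage level.

**1. Why does this matter, and what should she change?**

The stabilising salt suppresses copper inactivation. The midpoint is roughly 150 µM at 100 mM salt and exceeds 1000 µM at 250 mM, so she cannot count on a slight dilution. Just before warming, she should combine 32 µL of cold stock with 48 µL of pH-corrected 17 mM MOPS containing copper. That gives 4 µM protein in 100 mM salt.

**2. Does nanomolar binding justify her dose range?**

No. That affinity belongs to a separate, apparently protective site, which binds copper even in cold, high-salt buffer. She should test zero and 5–1000 µM, expecting her target to lie above 150 µM.

**3. How does she obtain and check the dose?**

She divides each background-subtracted complex band by an identically incubated copper-free control, which itself loses about a quarter of its activity. She then interpolates 0.20 against log copper. Because the expected midpoints rest on limited data, she runs both salt levels to verify that dilution restores sensitivity.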